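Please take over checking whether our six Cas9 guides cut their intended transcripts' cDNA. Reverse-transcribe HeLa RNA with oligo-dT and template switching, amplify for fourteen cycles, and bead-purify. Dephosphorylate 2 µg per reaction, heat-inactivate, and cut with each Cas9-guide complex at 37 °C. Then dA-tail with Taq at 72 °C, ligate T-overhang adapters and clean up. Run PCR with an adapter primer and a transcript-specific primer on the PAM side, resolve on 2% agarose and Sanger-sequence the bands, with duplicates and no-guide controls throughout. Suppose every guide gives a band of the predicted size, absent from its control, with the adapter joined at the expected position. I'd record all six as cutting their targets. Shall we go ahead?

What, other than Cas9 cutting, could put an adapter at the predicted position? Our amplified cDNA contains plenty of existing ends, including those from truncated reverse transcription and breakage. Dephosphorylation should make them poor ligation substrates, while Cas9 creates fresh 5′ phosphates after the phosphatase has been inactivated. Any ends that escaped treatment would also be present in the no-guide controls. Mispriming would likewise appear in those controls, and would hardly produce a sequenced adapter junction about three bases from the PAM.

We should also check that the substrate and ends suit the method. Cas9 needs a double-stranded target and PAM, which the fourteen amplification cycles provide. It can cling to its products and obstruct ligation, but the 72 °C tailing step should dislodge it. Slightly staggered cuts can be filled in by Taq before it adds the A. In any case, trouble at these steps would tend to remove bands, and we are supposing that all six appear.

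Could a related transcript be fooling us? The transcript-specific primer, predicted size and Sanger sequence together make that unlikely, because we read the neighbouring sequence as well as the junction. Oligo-dT priming and amplification can distort transcript abundance, but cannot plausibly create a guide-dependent end at the right site.

The remaining issue is how much we claim. PCR can recover a small cleaved fraction, so a strong band does not establish efficient cutting. Nor does naked cDNA tell us about off-target activity or editing in cells, where introns and chromatin matter. Our question, however, is simply whether each guide cuts its intended cDNA, and the assay addresses that directly.

We should go ahead as planned and, given those results, record all six guides as cutting their target cDNA in vitro. I'm confident in that reading, because the risk of a false positive surviving both the controls and sequencing is small.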